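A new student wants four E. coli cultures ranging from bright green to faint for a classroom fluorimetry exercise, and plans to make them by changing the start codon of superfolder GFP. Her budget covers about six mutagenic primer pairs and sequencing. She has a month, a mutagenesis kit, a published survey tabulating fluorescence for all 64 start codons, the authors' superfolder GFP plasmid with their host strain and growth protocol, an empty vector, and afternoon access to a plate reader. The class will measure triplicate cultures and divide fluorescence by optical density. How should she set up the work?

The main difficulty in a start codon series is spacing. ATG, GTG and TTG all tend to give substantial expression, near-cognate codons such as CTG and ATT usually give far less, and most others are indistinguishable from background in ordinary measurements. Choosing by intuition could therefore produce three bright cultures and one apparently blank one. Here, however, the student has measured values for every codon, together with the plasmid, host and protocol behind them, so she can select the spacing directly.

That match also removes most of the concern about context. Initiation depends on the ribosome binding site and local RNA folding, which would matter if she moved the gene to another vector, but she is keeping both. Her exact ratios may differ from the table, while the order of well-separated codons is very likely to hold.

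Her plate reader might lose the faintest culture in the autofluorescence of cells and medium. The empty vector will show where that floor lies, and six primer pairs leave room for alternatives, since the ATG plasmid already supplies the bright culture. Dividing by optical density handles modest growth differences, and sequencing will identify incorrect clones. A month should accommodate mutagenesis, sequencing and one repeat, and endpoint readings fit afternoon access.

She should proceed with the straightforward plan, keeping ATG and using the table to choose two candidates for each of three lower levels, as near as it allows to a third, a tenth and a hundredth of full brightness. After making and sequencing them in the first two weeks, she can grow them by the authors' protocol and read triplicates beside the empty vector, just as the class will. ATG and the three best-separated mutants above background become the teaching set.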